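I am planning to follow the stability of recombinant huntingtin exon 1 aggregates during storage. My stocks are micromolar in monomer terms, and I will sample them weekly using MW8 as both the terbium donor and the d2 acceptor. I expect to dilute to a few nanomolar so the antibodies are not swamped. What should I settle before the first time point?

Plan on several hundred nanomolar in the well. A few nanomolar would probably be invisible, because this TR-FRET assay starts near 40 nM and extends about a hundredfold upward. Picomolar detection requires the washed electrochemiluminescence version. Try 500 nM, with 1 ng donor and 10 ng acceptor for every 6 µl of final volume. Make sure the smallest fraction you need to measure stays several times above the limit. These figures are thinly supported, so run a twofold dilution series first, and suspect swamped antibodies if diluting increases the signal.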